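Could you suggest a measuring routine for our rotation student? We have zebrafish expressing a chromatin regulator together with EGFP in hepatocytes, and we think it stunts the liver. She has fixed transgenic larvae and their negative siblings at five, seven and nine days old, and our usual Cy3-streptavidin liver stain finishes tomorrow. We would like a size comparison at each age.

Have her photograph both channels at every age. Streptavidin depends on hepatocyte biotin, and disturbed livers can stop staining while sibling livers remain bright, as happens with UHRF1 overexpression. A shared stain could therefore invent shrinkage.

Look for green liver lacking red. If Cy3 always covers the whole organ, use it throughout. Otherwise, trace transgenics independently in both colors at an age when both show. If those areas match, measure transgenics by EGFP and siblings by Cy3 at every age. If they differ, use histology. Early agreement cannot guarantee later agreement, so section a few older larvae too.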